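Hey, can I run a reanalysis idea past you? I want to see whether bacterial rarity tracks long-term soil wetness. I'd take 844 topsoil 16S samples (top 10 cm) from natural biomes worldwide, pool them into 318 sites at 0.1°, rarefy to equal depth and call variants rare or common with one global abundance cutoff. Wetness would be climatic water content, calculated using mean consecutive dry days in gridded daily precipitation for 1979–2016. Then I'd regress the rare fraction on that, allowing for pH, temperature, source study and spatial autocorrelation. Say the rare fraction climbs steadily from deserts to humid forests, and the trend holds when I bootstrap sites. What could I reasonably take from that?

I'd first ask whether the wetness axis means what it should. An index built from gridded rainfall misses local drainage, groundwater and some effects of soil texture, so individual sites will be misplaced. But the gradient runs from deserts to humid forests, and nearly four decades of dry-spell lengths should rank topsoils well over that range. To create the trend, the errors would have to rival that enormous contrast and align with rarity. More likely they add scatter and flatten the slope.

Next I wonder about the single global cutoff. If it uses pooled abundances, variants from thinly sampled biomes are more easily called rare, and bootstrapping sites would preserve that bias. To produce this result, though, representation would have to fall steadily towards the humid end. Nothing given suggests that, and an excess of forest samples would work against the trend. Recalculating with biomes weighted equally is an easy check.

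I also notice that the rare fraction is related to richness, evenness and geographic turnover. Soils holding many sparse, localised variants will score higher than soils dominated by a few widespread ones. That is part of what rarity means here, so it doesn't invalidate the pattern, although I wouldn't present it as independent of diversity.

I would take this as good evidence that bacterial rarity, as defined by your cutoff and sequencing depth, increases with long-term climatic wetness across natural topsoils, beyond what pH, temperature, source study and spatial structure explain. I'd report the adjusted slope and interval across the 318 sites. It remains an association, since vegetation and carbon supply also change with wetness, but it answers your question of whether rarity tracks the gradient.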